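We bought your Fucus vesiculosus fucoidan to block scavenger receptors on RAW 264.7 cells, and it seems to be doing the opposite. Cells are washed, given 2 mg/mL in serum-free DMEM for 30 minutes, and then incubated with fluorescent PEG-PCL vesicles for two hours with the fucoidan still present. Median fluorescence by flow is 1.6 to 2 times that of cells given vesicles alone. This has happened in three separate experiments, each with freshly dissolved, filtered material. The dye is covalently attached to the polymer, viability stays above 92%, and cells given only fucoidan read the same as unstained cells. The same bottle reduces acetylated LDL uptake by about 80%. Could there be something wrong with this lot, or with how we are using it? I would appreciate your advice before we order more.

The lot is very unlikely to be faulty, since an 80% reduction in acetylated LDL uptake shows that it blocks scavenger receptors. At 2 mg/mL, well above the usual 50 to 200 µg/mL, fucoidan is not a neutral blocker and can increase uptake of bare PEG vesicles by serum-free RAW 264.7 cells. Without adsorbed protein, your vesicles probably make little use of these receptors, so you see only the enhancement.

The mechanism is uncertain. Fucoidan may cluster the vesicles, so that more settle onto or stick to the cells. Alternatively, it can activate macrophages and may increase macropinocytosis. Endotoxin, which can occur in natural polysaccharides and passes through sterile filters, could contribute to that stimulation.

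For your next run, try 0, 50, 100, 250 and 2,000 µg/mL against both vesicles and acetylated LDL, and look for a dose that blocks the latter without raising vesicle uptake. At the top dose, add a condition in which you wash out the fucoidan before adding vesicles. An increase that survives washing points to the cells, especially if uptake of fluorescent 70 kDa dextran also rises. In that case, check endotoxin with a recombinant factor C assay and a spike recovery control, since algal glucans can interfere with standard LAL tests.

If washing removes the increase, compare vesicle size by DLS with and without fucoidan, including a fucoidan-only blank. Also compare binding at 4 °C, where a persisting increase indicates surface sticking.

If you also test protein-coated vesicles, keep the top dose in the series, since blocking them may require it. Run bare vesicles alongside, serum-free, and compare each one's ratio of background-subtracted fluorescence with and without fucoidan. If bare uptake rises while coated uptake falls, that supports receptor recognition of the coat. If coated uptake stays flat, enhancement may be masking a block.

There is no need for a replacement bottle. Since fucoidan alone cannot rule these receptors out, confirm with an SR-A1 blocking antibody or knockdown. Polyinosinic acid at 50 to 100 µg/mL, using polycytidylic acid as the control, is a broader check, though a negative result alone is weak. If neither approach reduces uptake, your vesicles probably enter mainly by another route.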